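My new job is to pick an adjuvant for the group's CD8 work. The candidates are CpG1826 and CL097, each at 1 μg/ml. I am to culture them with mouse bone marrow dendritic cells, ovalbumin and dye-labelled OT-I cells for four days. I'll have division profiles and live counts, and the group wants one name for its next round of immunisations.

Ordinarily I'd advance whichever compound gives most division, but that could eliminate something useful. With GM-CSF dendritic cells and OT-II CD4 cells, both suppress proliferation, while CpG increases expansion in the animal. The effect isn't established for CD8 cells, so my plate needs to look for it.

I'll cross antigen alone and each agonist with four treatments: vehicle, 40 μM L-NMMA against nitric oxide synthase, 10 μM indomethacin against cyclooxygenase, and the two combined. Comparisons stay within a treatment, since the drugs can raise the baseline. No suppression in vehicle means I can drop them.

For OT-II cells the combination restores most, which might reflect two suppressive pathways or merely too little L-NMMA. I'll therefore also titrate an inducible nitric oxide synthase inhibitor to background nitrite, keeping prostaglandin E2 high and antigen-only division intact. If that recovers most proliferation while L-NMMA leaves nitrite behind, it can serve alone. If only the combination rescues well, both stay.

The group will see all the arms, but I'll pick the name from OT-I expansion in mice immunised without inhibitors.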